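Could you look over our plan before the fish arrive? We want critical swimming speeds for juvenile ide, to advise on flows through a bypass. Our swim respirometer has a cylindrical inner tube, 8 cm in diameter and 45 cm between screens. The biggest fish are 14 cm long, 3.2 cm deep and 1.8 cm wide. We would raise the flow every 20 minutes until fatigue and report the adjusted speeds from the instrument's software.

Speeds from that tube could be a fifth to a quarter too low. Your largest fish has a cross-section of A = π × depth × width / 4 = 4.5 cm², blocking 9% of the bore. That meets the customary 10% limit, but water accelerates unevenly around the body, and confined fish restrain their tail strokes even with clearance. The standard solid-blocking correction restores only about a fifth of the loss.

1. Aim for a blocked fraction of b = 0.02, since you need absolute speeds. The diameter is √(4A/(πb)), or 17 cm.
2. If the motor cannot manage that, stay below 5% with at least 11 cm.
3. Leave four body lengths, 56 cm, between screens.
4. Check any compromise tube against one near 2%, using size-matched fish, separate calibrations, and identical steps and fatigue criteria.
5. Film from above, watching for repeated surging and for tail amplitude levelling off while frequency rises.

These limits rest on juveniles of one species, and 5% is only a precaution, so recheck them for ide in a round tube.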